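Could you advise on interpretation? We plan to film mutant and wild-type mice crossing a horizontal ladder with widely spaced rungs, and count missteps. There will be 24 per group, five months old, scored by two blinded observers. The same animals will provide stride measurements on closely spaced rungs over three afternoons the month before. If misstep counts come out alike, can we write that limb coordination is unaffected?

Start with your subjects' history: by the time you measure them, they will have faced a version of the challenge already. That often weakens a response, probably because the system adjusts. In infected cultures, a drug that blocks acidification inside cells can sharply lower virus production when introduced abruptly, yet barely alter the final yield if it has been there all along. Compensation is one possible explanation.

Your stride sessions are that earlier exposure. Mutants could use them to learn foot placement, gaining more than controls do, and you would overlook their impairment. There is some evidence that a few rotarod sessions, identical for both genotypes, can hide a clear deficit throughout a different, demanding protocol. Whether ladders behave this way needs checking.

For now, you could write, "Missteps did not differ detectably in mice with three previous ladder sessions; compensation through practice remains possible." To settle it, randomise littermates to the stride sessions or none, test all at five months, and ask whether the genotype gap depends on experience. If you can't spare animals, add an unfamiliar challenge, such as a narrow beam, in the same week as the ladder.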